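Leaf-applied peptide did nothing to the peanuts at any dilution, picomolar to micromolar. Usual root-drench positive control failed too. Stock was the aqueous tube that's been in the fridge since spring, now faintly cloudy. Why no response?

Your stock has most likely gone off. Months in water at fridge temperature allow microbes to grow and degrade a peptide, which fits both the cloudiness and the failed positive control. The peptide may instead have aggregated, leaving little in solution. Either way, this run says nothing about whether leaf application works.

A drop under a phase contrast microscope may distinguish bacteria from precipitate, but discard the tube regardless, since filtering won't restore lost peptide. Dissolve fresh powder at about 1 mM in sterile water, or the supplier's recommended solvent, allowing for peptide content. Freeze single-use aliquots in low-binding tubes, ideally at minus 80°C, and dilute on the day.

Test the usual root drench against vehicle before repeating the whole series. If that still fails, have the powder checked by LC-MS or try a new lot, and check the plants and growing conditions against your last successful run.

Once the drench works, try leaves in tenfold steps from 1 pM to 1 µM, with the drench alongside. Keep those low doses, because if your peptide acts in the shoot, a concentration that suits roots may overshoot there and lose or reverse its effect. Peanut leaves shed droplets, so include about 0.02% Tween 20, in the controls too. Apply late in the day, keep humidity high overnight, and cover the soil so runoff can't reach the roots. If only the drench responds, infiltrate a leaflet or feed through a cut petiole to see whether uptake is the obstacle.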